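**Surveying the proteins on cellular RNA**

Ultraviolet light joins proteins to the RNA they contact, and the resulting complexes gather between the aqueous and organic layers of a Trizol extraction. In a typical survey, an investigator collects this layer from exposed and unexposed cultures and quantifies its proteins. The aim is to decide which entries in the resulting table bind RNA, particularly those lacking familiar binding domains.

An interphase containing crosslinked complexes also retains more free protein. A control extracted on its own therefore sets the baseline too low, and nonbinders can appear convincingly enriched in every replicate.

The remedy is to label two populations with different isotopes, irradiate one, and extract them as an equal mixture. Free protein then appears equally in both labels, while crosslinked protein adds only to the irradiated one.

Assigning binding further requires an immunoblot of equal RNase-treated and untreated portions, in which digestion returns retarded protein to its expected mass. Candidates showing no such gain need an independent in-cell assay.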